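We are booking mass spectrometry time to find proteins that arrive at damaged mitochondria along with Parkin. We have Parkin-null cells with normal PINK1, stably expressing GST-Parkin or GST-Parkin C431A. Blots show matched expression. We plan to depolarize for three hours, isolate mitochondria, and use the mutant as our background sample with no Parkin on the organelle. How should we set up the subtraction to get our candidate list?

Change the background sample first, because GST-C431A will probably be on those mitochondria. Inactive Parkin cannot build extra docking sites, but GST dimerizes, and that allows accumulation on the scarce phospho-ubiquitin PINK1 makes anyway. Subtracting this sample could erase the very proteins that travel with Parkin.

Make GST-C431A with the additional A320R mutation, which disrupts phospho-ubiquitin binding. Before collecting samples, image it beside wild type and C431A, each with GST and with HA, after vehicle or depolarization. Score over 100 cells per condition in each of three experiments. Expect both wild types and GST-C431A to translocate, while HA-C431A and the double mutant remain largely cytosolic. This check matters because the effect is known from overexpression in one cell line.

If the pattern holds, calculate each protein's abundance ratio of GST-C431A to the double mutant to find candidates that follow Parkin docking without its catalysis. Compare wild type with the double mutant for the broader list, which will include consequences of ubiquitination. Do not treat mutant recruitment as evidence of mitophagy.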